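Push a treatment too hard or too long, and damage starts impersonating its intended action. I've been reading about streptozotocin, which selectively kills insulin-producing cells in cultured mouse islets only within a narrow dose range. Slightly above it, their neighbours die too, by an unknown route.

Duration matters with a fragment that dislodges a Golgi scaffold protein in rat neurons. It works for short experiments, but over days it reduces survival, possibly through accumulation, and dying cells look like specific failures of axon regrowth.

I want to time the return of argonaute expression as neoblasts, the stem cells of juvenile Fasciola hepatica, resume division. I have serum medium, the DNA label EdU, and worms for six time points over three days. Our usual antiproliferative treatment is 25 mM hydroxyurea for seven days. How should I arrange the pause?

I need cells to emerge from suppression fit to work, and both concentration and time erode that fitness. Neoblasts could face the islets' excessive dose and the neurons' excessive wait. I would then misread a flat curve as late gene activation.

Our usual regimen won't serve as a reversible arrest. Three days after washout, worms are growing but EdU-positive nuclei remain scarce, so argonaute should stay low. I'll pilot shorter exposures, longer washouts and lower doses, including 10 mM, whose reversibility is unestablished. Using final 24-hour EdU pulses and age-matched controls, I'll choose the mildest treatment that suppresses labelling, and expect transcript rebound only once labelling demonstrably returns.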